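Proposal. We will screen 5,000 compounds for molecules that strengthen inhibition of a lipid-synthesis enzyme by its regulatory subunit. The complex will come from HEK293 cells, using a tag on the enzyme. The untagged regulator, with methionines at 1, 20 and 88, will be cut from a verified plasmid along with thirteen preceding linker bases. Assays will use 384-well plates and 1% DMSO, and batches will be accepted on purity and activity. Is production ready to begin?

Review. The acceptance tests measure properties that a defective preparation could keep. A protein lacking its first few residues may fold, assemble and purify normally while losing a control function. A short piece of cloning debris ahead of the gene can make this the dominant species, probably by moving the start of translation. Support for that is limited, and many such pieces do nothing.

In this proposal, the linker could favour methionine 20, and the enzyme's tag would recover the resulting complex regardless. If inhibition depends on the first nineteen residues, the batch might even pass with unusually high activity. Compounds acting through that segment would score as inactive, and you could abandon a sound target.

Please take the linker out before scaling up, since a verified coding region doesn't protect against this loss. Use another restriction site or a primer supplying only a clamp, site, Kozak element and native coding start. Don't alter residue two or add an N-terminal tag, as either may disturb regulation. Prepare a deliberate methionine-20 truncation as a reference. Accept batches showing a single regulator band about 2 kDa above it, and compare natural-ligand dose responses for the intact complex, truncated complex and enzyme alone. If they are indistinguishable, verify the terminus by mass spectrometry before screening.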